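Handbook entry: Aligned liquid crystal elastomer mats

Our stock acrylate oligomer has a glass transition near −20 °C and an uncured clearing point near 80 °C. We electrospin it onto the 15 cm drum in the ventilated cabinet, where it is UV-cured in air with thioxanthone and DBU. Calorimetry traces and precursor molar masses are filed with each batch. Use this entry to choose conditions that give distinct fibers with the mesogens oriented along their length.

1. Check the uncured batch's clearing point. Collect below it as a precaution against losing order.

2. **Bring the drum surface to about 50 °C with the infrared lamp.** Leave the cabinet near 26 °C. This is the key choice. Keeping the drum cool seems protective, but these fibers remain fluid until crosslinked. Warmth probably speeds propagation, mobilizes reactive ends and lessens oxygen inhibition enough to outrun the added relaxation.

3. Set the 365 nm source to 0.4 W/cm² and the drum to about 1,000 rpm. This gives a surface speed near 8 m/s to align the fibers as they cure.

4. Use short diacrylates branched with tetrathiol, because lengthening linear chains dilutes the acrylate ends. Keep R, twice the moles of tetrathiol divided by the moles of diacrylate oligomer, below 0.5.

5. Dissolve at about 0.3 g/mL in chloroform, with 8–16% thioxanthone and 12–20% DBU on oligomer mass. These generous loadings promote quick gelation in air. Shorter precursors require extra branching and concentration to spin.

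6. Scan precursor length, calculating crosslink density as (4 − 3R)/(2Mn + RM). Here Mn is the precursor's molar mass and M is the tetrathiol's. Try 0.9–1.4 mmol/g first, since too few crosslinks fail to hold alignment and too many prevent motion.

7. Make an otherwise identical unheated mat. Cure rate is hard to measure during spinning, and the case for heating rests on limited qualitative evidence. Neither the size of the gain nor the best temperature is known.

8. Wash both mats in dichloromethane to remove uncured material. Examine them by both electron and polarized microscopy, since good shape does not guarantee alignment. Address fusion or weak birefringence as a curing problem before considering cooling.

9. Confirm by thermal cycling without load and by X-ray scattering. A Hermans orientation factor of roughly 0.5–0.7 indicates good alignment.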